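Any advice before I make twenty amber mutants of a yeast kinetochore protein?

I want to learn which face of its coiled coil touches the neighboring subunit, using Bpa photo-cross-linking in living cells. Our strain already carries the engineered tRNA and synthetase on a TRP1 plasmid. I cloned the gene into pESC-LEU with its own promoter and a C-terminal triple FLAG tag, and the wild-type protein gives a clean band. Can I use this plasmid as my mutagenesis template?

Fix the template first, or all twenty mutants will inherit a problem. The LEU2 fragment in pESC-LEU includes a leucine tRNA gene, tRNA3-Leu, which starts 463 nucleotides before the LEU2 start codon and may be missing from your map. It is reported to greatly reduce Bpa incorporation, so real contacts could look negative. Your wild-type band cannot reveal this, because that protein needs no Bpa.

Check that HpaI and SfoI cut only within the tRNA gene, remembering to search your insert too. Digest with both, purify the backbone, and ligate its blunt ends. If either cuts elsewhere, delete the gene by inverse PCR, sparing the LEU2 promoter. Sequence the junction and confirm growth without leucine.

Then make a few mutants and compare full-length protein with and without 0.5 mM Bpa. Before trusting negatives, show that a known contact gives a shifted band requiring both Bpa and 365 nm light.

The evidence is only qualitative, but you can measure the effect by putting one amber allele on both backbones.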